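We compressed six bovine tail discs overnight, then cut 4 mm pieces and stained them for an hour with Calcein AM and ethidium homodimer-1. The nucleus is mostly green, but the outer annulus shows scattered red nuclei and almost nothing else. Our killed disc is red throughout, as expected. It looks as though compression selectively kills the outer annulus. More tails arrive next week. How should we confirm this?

Healthy outer annulus can give that same picture. Calcein misses its living cells, probably through poor penetration, while ethidium labels the dead. Expect only a few percent viability with direct staining, against about 90% after digestion.

Next week, treat every piece with Collagenase P at 1 mg/mL for 1 hour at 37°C, then stain. Process a just-dissected, unloaded disc in parallel, region by region, because your killed disc cannot show missing green signal. Accept annulus death only if it persists after digestion while all fresh regions score above roughly 85%.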